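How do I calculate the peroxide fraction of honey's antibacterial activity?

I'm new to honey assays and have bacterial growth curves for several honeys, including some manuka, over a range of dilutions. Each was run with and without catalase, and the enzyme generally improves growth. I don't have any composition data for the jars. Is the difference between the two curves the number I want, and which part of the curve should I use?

**Best answer:** That difference can be too large, because catalase may also ease inhibition by methylglyoxal (MGO), which is abundant in manuka. The effect is only lightly documented, so test for it. Even perfect catalase-only and peroxide-spike controls will miss it.

Since your MGO contents are unknown, bracket them with artificial honeys containing 200, 600 and 1,500 mg/kg. Run these beside your samples at identical dilutions, both with and without catalase.

Use the timing of growth over 24 hours, because sub-inhibitory manuka mostly makes cultures start late. Note when OD reaches a tenth of the untreated maximum, after blank correction. Express that as a delay relative to broth with matching catalase treatment, and skip wells that never get there.

Catalase shortens the real honey's delay by P hours and the MGO control's by R hours. Peroxide's fraction is roughly (P − R)/D to P/D, where D is the honey's delay without enzyme. Show how it varies across your MGO bracket. If P is not clearly above R, peroxide's role is unproven. This adjustment hasn't been validated, so measure peroxide production directly too.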